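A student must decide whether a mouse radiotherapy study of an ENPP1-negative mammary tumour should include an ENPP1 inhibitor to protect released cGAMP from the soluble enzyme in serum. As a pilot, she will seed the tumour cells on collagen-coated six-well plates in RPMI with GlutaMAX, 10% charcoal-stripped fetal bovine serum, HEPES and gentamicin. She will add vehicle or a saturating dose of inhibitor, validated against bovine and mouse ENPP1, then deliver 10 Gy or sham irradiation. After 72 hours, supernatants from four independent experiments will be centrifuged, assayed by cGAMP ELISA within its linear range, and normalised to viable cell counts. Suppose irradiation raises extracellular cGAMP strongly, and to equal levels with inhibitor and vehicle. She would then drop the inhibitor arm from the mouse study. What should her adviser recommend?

Equal cGAMP levels with and without inhibitor tell me that there was little inhibitable loss in these wells, so I need to work out why. Failure of the drug seems unlikely, since the dose is saturating and it is validated against both bovine and mouse ENPP1. The ELISA is within its linear range, which argues against a ceiling hiding a difference. Normalising to viable cells could exaggerate the effect of irradiation, but it should affect both irradiated arms similarly unless the inhibitor changes survival.

That leaves the question of how much enzyme was there to inhibit. The tumour cells lack ENPP1, so the only source is the serum, which is fetal, bovine, diluted tenfold and charcoal-stripped. Charcoal mainly removes small molecules, and I would not assume that it eliminates ENPP1. However, the processing can involve heating and can alter protein and metal content, and nobody has shown that this medium degrades cGAMP at all. Seventy-two hours gives even a weak enzyme time to act, but much of the cGAMP may be released late, and the result itself suggests that activity was low.

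Would the same hold in a mouse? There, released cGAMP meets soluble enzyme in plasma and interstitial fluid, as well as membrane-bound ENPP1 on stromal and immune cells. Irradiation may also increase vascular leakage. An ENPP1-negative tumour can therefore sit in surroundings that destroy cGAMP quickly. The vehicle wells match the inhibitor wells nicely, but neither reproduces that exposure. Meanwhile, the strong rise after irradiation shows that there would be substrate to protect.

I would advise her to keep the inhibitor arm, as I am fairly confident that dropping it on this evidence risks missing a real effect of host ENPP1. As one inexpensive check beforehand, she should follow the loss of spiked cGAMP in her pilot medium and in fresh mouse serum, each with and without inhibitor.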